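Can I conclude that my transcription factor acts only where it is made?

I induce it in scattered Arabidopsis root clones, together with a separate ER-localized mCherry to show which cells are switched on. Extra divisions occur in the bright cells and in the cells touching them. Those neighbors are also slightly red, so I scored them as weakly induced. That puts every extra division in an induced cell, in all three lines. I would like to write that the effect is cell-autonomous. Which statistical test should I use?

Best answer: Hold off on the statistics, because your conclusion depends on those neighbors really being induced. An ER-targeted construct can also produce free mCherry, small enough to pass through plasmodesmata. If that happened, you could be hiding an effect on uninduced cells. Your three lines share the construct, so their agreement does not help.

Take thin confocal sections through the neighbors' nuclei at high magnification, with exposure set for them. Induced cells should show a network and a ring around a dark nucleus. Signal filling the nucleus and cytoplasm, and weakening away from the clone, points to imported protein. Haze running across cell walls suggests optical spillover.

Rescore using only clear ER signal, allowing for protein inherited through division. Call cells with only free signal probable recipients, since weak induction is not excluded. There is no measured correction factor, so confirm the clone edges with ER-targeted CFP at comparable sensitivity or RNA in situ hybridization.

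If extra divisions lie outside the confirmed edges, the factor or a downstream signal probably acts between cells.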